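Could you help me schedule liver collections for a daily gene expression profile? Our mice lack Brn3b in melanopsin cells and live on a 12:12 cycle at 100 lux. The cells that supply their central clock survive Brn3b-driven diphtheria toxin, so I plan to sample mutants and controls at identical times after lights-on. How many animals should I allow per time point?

Most people would borrow the variance from controls, but your mutants may be less tightly synchronized. Those surviving cells still express some Brn3b. Although they rank low, deletion can shrink them as it does their higher-expressing relatives, and weaken entrainment. The evidence is limited, so run a pilot first. Record three weeks of wheel running and compare onset timing and variability over the last eight days, expecting earlier, more scattered onsets. Then set group sizes from the variance in pilot mutant livers, since scattered phases could masquerade as a flattened liver rhythm.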